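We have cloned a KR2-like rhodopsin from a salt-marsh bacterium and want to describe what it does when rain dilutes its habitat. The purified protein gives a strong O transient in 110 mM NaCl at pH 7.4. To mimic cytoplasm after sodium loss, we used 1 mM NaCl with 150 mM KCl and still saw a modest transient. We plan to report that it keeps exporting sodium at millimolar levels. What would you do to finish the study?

The 150 mM KCl in your cytoplasm mimic stands out. KR2 itself pumps potassium weakly at such levels, giving a small O signal that 1 mM sodium barely supports at neutral pH. Your transient could have the same origin.

Prepare three buffers containing 110 mM sodium, 1 mM sodium without potassium, and your mimic. Equalize ionic strength with N-methyl-D-glucamine, which is not transported, and match pH. Assign the mimic's excess over the potassium-free, low-sodium buffer to potassium, then titrate potassium while holding sodium steady.

Next, express the protein in cultured cells and vary each cation inside the patch pipette. Below saturation, more of a transported ion should enlarge the stationary current and speed its light-off decay. You need currents because O can shrink without transport changing, and its absence would not establish proton pumping. Test protons separately at internal pH 6 to 9 in low sodium, beside a known proton pump.

The evidence comes from one pump and is inconsistent across labs, so let these measurements decide for your homologue.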